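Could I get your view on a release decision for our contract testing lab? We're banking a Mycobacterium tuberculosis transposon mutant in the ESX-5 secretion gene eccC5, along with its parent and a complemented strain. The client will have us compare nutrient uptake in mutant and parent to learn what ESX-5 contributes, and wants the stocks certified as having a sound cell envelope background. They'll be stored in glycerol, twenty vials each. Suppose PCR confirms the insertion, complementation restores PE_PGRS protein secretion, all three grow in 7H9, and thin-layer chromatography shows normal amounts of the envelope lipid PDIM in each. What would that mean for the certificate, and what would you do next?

We should start with how this mutant came to exist. The ESX-5 core is normally essential, or nearly so, in slow-growing mycobacteria, probably because its substrates help nutrients cross a very tight outer membrane. A leakier envelope can relieve that need. By picking a viable eccC5 colony, we may therefore have selected a second mutation, and growth in 7H9 can't reassure us, since a suppressor would produce exactly that.

PCR establishes the insertion but says nothing about the rest of the genome. Restored PE_PGRS secretion ties the secretion defect to eccC5 and makes a serious polar effect unlikely. However, the complemented strain was built from the mutant and would inherit any envelope defect. Glycerol storage adds little concern if we fill all twenty vials from one low-passage culture.

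That leaves the chromatography, which does exclude the common loss of PDIM synthesis. But PDIM is made inside the cell, exported through MmpL7 with DrrABC, and delivered outward by LppX before it contributes to the barrier. A routine whole-cell extraction pools lipid from every stage of that journey. A strain that makes PDIM but cannot place it could give a normal spot and still be leaky, as could one with an unrelated envelope change. The client would then credit ESX-5 with uptake differences caused by the background, or miss a real defect that the leak conceals.

Sequencing would reveal candidate changes, while sensitivity to a bulky drug such as vancomycin would test the barrier itself. The telling comparison is complemented strain against parent, because both have working ESX-5.

We should bank the vials but withhold the envelope certification. A hidden permeability defect is unproven, though I think it a substantial risk. Next, we sequence all three genomes and measure vancomycin susceptibility, using cultures from the banked lots. We certify only if there is no suspect secondary envelope mutation and the complemented strain matches the parent.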